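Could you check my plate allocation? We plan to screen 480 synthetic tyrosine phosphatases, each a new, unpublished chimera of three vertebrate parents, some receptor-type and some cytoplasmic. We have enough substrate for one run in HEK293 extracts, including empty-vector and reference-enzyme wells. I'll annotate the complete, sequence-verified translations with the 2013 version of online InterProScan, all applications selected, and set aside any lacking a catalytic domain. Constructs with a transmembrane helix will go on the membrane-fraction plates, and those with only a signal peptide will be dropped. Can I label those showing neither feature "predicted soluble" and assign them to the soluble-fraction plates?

We first need to know whether a blank result means the features were actually sought. As I recall, online InterProScan in 2013 included TMHMM and SignalP alongside its domain searches, with Phobius in the newer release. With all applications selected, we are therefore testing for both transmembrane helices and signal peptides.

Next we can ask whether novelty matters. Unpublished chimeras have no precomputed matches, but the service analyzes submitted sequences directly, and these predictors respond to hydrophobicity and local sequence pattern. A helix inherited from a receptor-type parent should remain recognizable whatever domains surround it. Because our translations are complete and verified, we also won't miss an N-terminal signal or a C-terminal tail anchor through truncation. An N-terminal helix can be confused with a signal peptide, but either call keeps that construct out of the soluble group.

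We could still have a protein with neither feature that binds membranes through a lipid or a partner, or one that misfolds and pellets. With only one run, that might cost us some hits. However, the usual membrane anchors in receptor-type phosphatases are just the helices we are screening for, and cytoplasmic enzymes that bind peripherally often retain a soluble pool. Moving misfolded chimeras to membrane plates would hardly rescue their activity. The word "predicted" allows for these exceptions, while the empty-vector and reference wells cover endogenous background and assay performance.

The risk of systematic misallocation looks low. We can label the constructs with neither feature "predicted soluble" and put them on the soluble-fraction plates as planned.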